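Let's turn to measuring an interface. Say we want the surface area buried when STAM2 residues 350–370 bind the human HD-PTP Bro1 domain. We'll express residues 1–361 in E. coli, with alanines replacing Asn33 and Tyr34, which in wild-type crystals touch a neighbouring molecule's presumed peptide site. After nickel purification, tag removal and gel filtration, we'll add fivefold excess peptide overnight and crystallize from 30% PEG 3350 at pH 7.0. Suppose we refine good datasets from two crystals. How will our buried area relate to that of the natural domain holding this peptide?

Buried area is set by the atoms in contact, so the first question is whether the substitutions alter those contacts. Asn33 and Tyr34 touch the presumed peptide site of a neighbouring molecule. That makes them exposed packing residues, and replacing them should free the site from a competing lattice contact. To change the answer appreciably, they would have to form part of their own molecule's binding site or reshape it. Nothing given suggests the former, and two surface alanines are unlikely to rearrange a 361-residue, largely helical domain. A modest change in affinity would alter occupancy without necessarily altering the bound geometry.

The next question is whether there is enough peptide. At an illustrative 10 mg/mL, this roughly 40 kDa domain is about 0.25 mM, so fivefold excess leaves about 1 mM peptide free. A dissociation constant of 10 µM would give about 99% occupancy, and even 100 µM would give about 90%. Twofold dilution in the drop changes little, and binding would have to approach the millimolar range to leave many sites empty. Short peptides usually equilibrate within seconds to minutes, far faster than the overnight incubation, and PEG at neutral pH is unlikely to disrupt binding.

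Finally, crystal packing could order or displace a peptide end. A terminal residue might contribute a few tens of square ångströms, against a rough total of 1,000–1,500 Å² for both surfaces of a helical peptide interface. This affects the margins while leaving the anchoring contacts intact.

The measured area should therefore closely match that of the natural domain holding this peptide, probably within roughly ten percent. Superposition on the wild-type structure can confirm the preserved fold. The calculation should use the biological protein–peptide pair without symmetry contacts, and state whether the figure is the total area lost or half of it.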